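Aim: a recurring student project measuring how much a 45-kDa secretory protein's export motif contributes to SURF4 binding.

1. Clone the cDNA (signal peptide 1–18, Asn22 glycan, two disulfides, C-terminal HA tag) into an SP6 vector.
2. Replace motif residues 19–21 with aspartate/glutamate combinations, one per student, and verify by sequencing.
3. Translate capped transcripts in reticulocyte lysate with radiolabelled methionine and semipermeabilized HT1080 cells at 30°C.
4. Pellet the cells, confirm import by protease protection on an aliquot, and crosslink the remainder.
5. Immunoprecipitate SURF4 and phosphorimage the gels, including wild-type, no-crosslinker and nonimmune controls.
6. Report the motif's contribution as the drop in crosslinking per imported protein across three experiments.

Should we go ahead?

The final ratio assumes that every imported molecule presents the same N-terminus apart from three side chains, so I want to see whether that survives each step. Acidic variants might translate or import less efficiently, but dividing by protected protein handles that. Reducing agent in the lysate could hinder disulfide formation, though it should affect all variants similarly. Some wild-type protein might leave in vesicles and be discarded with the supernatant, but I would expect limited export under translation conditions.

Processing inside the ER worries me more. Residues 19–21 immediately follow the signal peptidase site, and SURF4 recognises the N-terminus that cleavage exposes. Acidic residues are often tolerated there, but a particular combination could reduce or shift cleavage. An uncleaved chain could still be protease protected, counting in the denominator while having no free motif to bind.

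The same substitutions sit directly beside Asn22. They leave the sequon intact but could change how often it is glycosylated (some labs have seen this and others have not), and a bulky glycan next to the motif could affect binding or crosslinking. Either processing change would be scored as a contribution of the motif, and the listed controls would not distinguish them. The ordinary gel could also mislead, because a retained signal peptide and a glycan each add roughly 2–3 kDa. An uncleaved, unglycosylated chain could therefore pass for mature protein.

I would go ahead with one addition: have each student run the protected material with and without Endo H, beside wild type and membrane-free translations of the precursor and a mature-length marker. The shift shows glycan occupancy, and the deglycosylated size shows cleavage, although it would miss a shift of a residue or two. Attribute reduced crosslinking to the motif only where processing matches wild type. Many variants may pass, but I am fairly confident the risk justifies the extra lanes.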